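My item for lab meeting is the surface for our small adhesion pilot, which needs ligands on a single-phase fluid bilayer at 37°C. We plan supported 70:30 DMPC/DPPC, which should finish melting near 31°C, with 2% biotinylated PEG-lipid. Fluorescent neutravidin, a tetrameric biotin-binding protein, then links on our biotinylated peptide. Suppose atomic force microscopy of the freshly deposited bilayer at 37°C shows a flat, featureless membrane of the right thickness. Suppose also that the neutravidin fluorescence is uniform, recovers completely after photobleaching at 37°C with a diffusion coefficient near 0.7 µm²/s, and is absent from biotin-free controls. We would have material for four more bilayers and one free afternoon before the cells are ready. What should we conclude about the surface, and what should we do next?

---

At first sight this looks ready, but let's see whether a surface with two phases could pass the same tests. A wholly gel membrane would look flat too, though it would hardly give complete recovery at 0.7 µm²/s. Unruptured vesicles don't fit the thickness or mobility, and nonspecifically stuck protein doesn't fit the dark biotin-free controls. So I'm comfortable that you have specific attachment to a continuous fluid membrane.

What about small ordered islands within that fluid? Below optical resolution they would look uniform, and bleaching could still recover completely if neutravidin moved around them or exchanged with them. The diffusion coefficient wouldn't settle it, because we have no value for a definitely single-phase version of this surface.

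That leaves the AFM to exclude islands, and it should see their height steps. But you imaged the freshly deposited bilayer, whereas the fluorescence describes it after neutravidin was added. Could that addition change the phase behaviour? Neutravidin can link biotinylated lipids together, and those often have long saturated tails, although you haven't specified your anchor. Gathering them could nucleate patches enriched in DPPC. You are only six degrees above the expected end of melting, and solid supports are known to raise and broaden lipid transitions, so the real margin may be smaller.

The PEG spacer and modest biotin fraction could weaken that effect, so I wouldn't claim that domains are there. Still, the only measurement able to see them was made before the step that might create them, and nanoscale ligand clustering is something adhering cells respond to. I'd tell lab meeting that the surface is fluid, with its single-phase state still unconfirmed.

Spend the afternoon imaging two bilayers by gentle AFM at 37°C, before and after adding neutravidin and peptide, using the incubation times planned for the cells. Look for emerging plateaus or patches, as distinct from the general roughness of bound protein. If none appear, use the remaining two for the pilot. If they do, hold the pilot and move to a low-melting lipid such as DOPC.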